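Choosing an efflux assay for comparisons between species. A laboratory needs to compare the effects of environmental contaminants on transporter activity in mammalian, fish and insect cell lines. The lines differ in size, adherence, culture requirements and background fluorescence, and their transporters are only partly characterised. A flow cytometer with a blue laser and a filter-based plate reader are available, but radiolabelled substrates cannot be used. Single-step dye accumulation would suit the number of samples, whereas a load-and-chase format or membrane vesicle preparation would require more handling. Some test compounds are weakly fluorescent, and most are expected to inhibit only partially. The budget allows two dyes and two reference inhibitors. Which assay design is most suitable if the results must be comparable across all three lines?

Use single-step dye accumulation read by flow cytometry, normalised within each line. Per-cell measurement avoids differences in cell number and allows dead cells to be excluded.

Choose calcein-AM and rhodamine 123, with cyclosporin A as a broad inhibitor and MK-571 for MRP-type activity. Neither inhibitor establishes transporter identity across species.

- Start with 0.25 µM calcein-AM or 0.5 µM rhodamine in separate wells for 30 to 60 minutes, serum-free, at each line's normal temperature.
- Titrate inhibitors to a non-toxic plateau, starting around 10 µM cyclosporin A and 25 µM MK-571, with 15 minutes of preincubation.
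- Wash cold, detach where necessary, and promptly record 10,000 live singlets, using propidium iodide to exclude dead cells.
- Subtract the fluorescence of cells given each compound without dye.
- Express each increase over vehicle as a percentage of the reference inhibitor's increase, across at least three independent experiments.

Compare maximum effects and concentrations giving 20% of the reference response, since partial inhibitors may never reach 50%. Pilot each line first, aiming for at least a twofold reference shift, and report that shift too.

The plate reader is better if detachment damages cells or throughput is limiting, provided you normalise to protein. Reserve load-and-chase for confirming hits, as it separates efflux from altered uptake or esterase activity. Vesicles are worthwhile only for later mechanistic work.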